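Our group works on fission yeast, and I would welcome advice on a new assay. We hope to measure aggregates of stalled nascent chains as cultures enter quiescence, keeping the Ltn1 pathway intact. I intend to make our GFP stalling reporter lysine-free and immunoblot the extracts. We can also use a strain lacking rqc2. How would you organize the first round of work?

Validate the reporter first. In wild-type budding yeast, lysine-free GFP stalled at rare arginine codons gains CAT tails without showing aggregates in plain extracts. Lysine-free Protein A ZZ on a ribozyme-cleaved mRNA gives an aggregate-like smear, on limited evidence. Nobody knows why, so try that whole design: three N-terminal HA copies, lysine-free ZZ and junctions, a hammerhead ribozyme and in-frame GFP, without an intervening stop. Fission yeast remains an open case. Clear gently, blot up to the wells, and begin the quiescence work only if a smear there disappears without rqc2.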